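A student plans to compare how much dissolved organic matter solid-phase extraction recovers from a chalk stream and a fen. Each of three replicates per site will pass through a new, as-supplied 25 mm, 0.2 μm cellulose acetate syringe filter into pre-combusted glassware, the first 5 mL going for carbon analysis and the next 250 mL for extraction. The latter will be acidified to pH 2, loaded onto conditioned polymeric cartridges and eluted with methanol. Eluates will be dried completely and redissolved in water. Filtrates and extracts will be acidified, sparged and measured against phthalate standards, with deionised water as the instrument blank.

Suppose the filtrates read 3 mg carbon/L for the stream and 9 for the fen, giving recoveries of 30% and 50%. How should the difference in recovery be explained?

Let's write recovery as extracted carbon divided by filtrate carbon. Per litre of original water, we recovered 0.9 mg from the stream and 4.5 mg from the fen. Humic fen material could well bind better, but the numerator and denominator come from different portions of filtrate.

Unrinsed cellulose acetate filters release soluble organics, mostly in the first few millilitres, and those are exactly what we analyse. Continued leaching matters much less, because it declines quickly and is diluted into 250 mL. The instrument blank never touches a filter, so it misses both.

How much would erase the difference? Setting 0.9/(3 − x) equal to 4.5/(9 − x) gives x = 1.5 mg/L. That is only 7.5 µg of carbon in 5 mL, entirely plausible from a new filter. Both recoveries would then be 60%, which is typical for these cartridges.

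We therefore shouldn't attribute the gap to organic matter chemistry. The likeliest explanation for much or all of it is filter carbon inflating the stream's smaller denominator proportionally more. We should flush each filter with roughly 50–100 mL of pure water and then some sample, take the carbon aliquot from the same mixed filtrate we extract, and run filter and extraction blanks. Only a gap that survives needs a chemical explanation.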